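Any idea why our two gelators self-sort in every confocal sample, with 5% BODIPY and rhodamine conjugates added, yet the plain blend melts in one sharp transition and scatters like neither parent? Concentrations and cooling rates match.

My best bet is that the plain blend co-assembles and the dyes are creating the sorting you see. One sharp melt and scattering unlike either parent both suggest a mixed structure, and only the confocal samples contain conjugates. At 5%, bulky dyes can change packing or nucleation enough to separate the gelators, and that bias would repeat in every sample.

The quickest check is to run the melt and scattering on the exact labeled blend. If two transitions or parent-like scattering appear, the labels are changing the assembly. Drop to 0.1 to 0.5% and try each conjugate alone to find the culprit.

If the labeled blend behaves like the plain one, the conjugates may be forming their own aggregates or partitioning unevenly within a mixed network. Lower loading should help here too. Dissolve them fully with the gelators before cooling. In either case, swap the dyes between gelators if you can, since a dye may affect each one differently. A changed pattern implicates the labels, while an unchanged one still needs support from unlabeled samples.

Less likely, the plain blend also sorts, with overlapping melts and altered bundling. Check whether a weighted sum of the parent curves fits its scattering, and melt each parent at its concentration in the blend.

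If labeling remains troublesome, follow the plain blend by variable-temperature proton NMR with an internal standard. Signals disappear as molecules enter fibers, so losing both together across several blend ratios supports co-assembly, while separate onsets favor sorting.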